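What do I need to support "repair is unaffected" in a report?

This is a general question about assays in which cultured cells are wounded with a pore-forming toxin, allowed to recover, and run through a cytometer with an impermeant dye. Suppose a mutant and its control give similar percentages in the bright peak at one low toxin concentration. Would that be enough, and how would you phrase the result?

Best answer: Test several concentrations before making that claim. In mouse fibroblasts given streptolysin O, a low dose can produce similar bright fractions even though one line's dim peak sits higher, and a gate between the peaks ignores that uptake. Reports from different labs are mixed, so look for it in your system.

Run zero toxin and three or four doses, with 1- and 5-minute recoveries. Match the lines' untreated baselines and their calcium-free wounding at a nonsaturating dose. Overlay the plots, then gate each both between the peaks and where the untreated population ends. Try the latter first if shifted cells are escaping the count, and retain new settings only when they reproducibly reveal a missed difference.

For now, you can write, "Bright fractions were similar at the dose tested." If a shift appears, "Dye uptake increased, most plausibly through incomplete resealing" is fair. "Residual pores caused the shift" goes too far, since heavier initial wounding could also produce it. Leave "unaffected" out unless the lines agree across doses, times and gates.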